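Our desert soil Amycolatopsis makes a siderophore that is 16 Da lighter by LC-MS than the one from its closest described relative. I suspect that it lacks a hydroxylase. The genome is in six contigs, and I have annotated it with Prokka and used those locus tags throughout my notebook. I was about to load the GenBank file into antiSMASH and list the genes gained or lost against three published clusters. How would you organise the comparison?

Change the input to the bare contigs before you do anything else:

`antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir siderophore contigs.fasta`

Prokka normally drops a coding sequence that overlaps a predicted RNA, even a questionable antisense tRNA. If that happened to your hydroxylase, the GenBank file would appear to confirm your hypothesis. Switching on gene finding would not help, because antiSMASH applies it only to records without genes.

Put the DNA of the three published clusters through the same command, as their annotations could have the same hole, but retain their curated names. Pair genes by protein similarity and order. Then restore your notebook's tags by coordinates and strand, marking any gene that only one method calls.

If the hydroxylase is still missing, search your assembly with the relative's protein using tblastn and examine the DNA between its expected neighbours. Call it absent only if that stretch is continuous and the search finds no counterpart. A broken frame is disrupted, and a contig that ends too soon leaves it unresolved. If the gene turns up intact, its activity still needs testing.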